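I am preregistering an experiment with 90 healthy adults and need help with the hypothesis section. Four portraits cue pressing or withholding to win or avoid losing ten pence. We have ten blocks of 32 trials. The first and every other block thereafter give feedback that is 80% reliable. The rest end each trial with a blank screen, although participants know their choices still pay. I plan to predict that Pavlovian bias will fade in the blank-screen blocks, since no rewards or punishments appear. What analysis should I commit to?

Reverse the prediction. The portraits keep their learned value when the screen goes blank, while actions lose their visible consequences. Measured bias can grow under these conditions, with roughly 40% as a tentative guide. Support for that figure is slim, so simulate power for smaller increases too. I would register the following.

**Hypothesis.** Bias will be larger without feedback, chiefly because participants press less for loss cues. Overall accuracy may nevertheless improve, as additional correct withholding can outweigh missed presses.

**Measure.** Accuracy will be calculated by participant, condition and block, with block types kept distinct. Bias will equal (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win).

**Primary test.** The mixed model will be accuracy ~ action × valence × block type × centered block number. Go, win and feedback will take −0.5, and nogo, avoid and no-feedback will take +0.5. A positive action × valence × block type coefficient will support the hypothesis. Its participant random slope will be retained unless it cannot be estimated.

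**Required breakdown.** Interpretation will wait until the change in each of the four conditions has been reported, together with total accuracy and go minus nogo accuracy. The same rise in bias can come from worse go-to-avoid or better nogo-to-avoid performance, and the score conceals which occurred.

**Robustness.** Because blank-screen blocks run later, the time trend will be estimated with no assumed direction, and these blocks will be contrasted with their neighbors. A trial-level logistic regression will test dependence on scale.

**Mechanism.** Reduced perceived control could strengthen Pavlovian responding, but general caution could mimic this if go-to-win remains near ceiling. Participants will rate their control after each block. Models freeing go bias, Pavlovian weight or both across block types will be compared.

Confine your claims to healthy adults in short, paid blocks, since patients or lengthy extinction may give different results.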